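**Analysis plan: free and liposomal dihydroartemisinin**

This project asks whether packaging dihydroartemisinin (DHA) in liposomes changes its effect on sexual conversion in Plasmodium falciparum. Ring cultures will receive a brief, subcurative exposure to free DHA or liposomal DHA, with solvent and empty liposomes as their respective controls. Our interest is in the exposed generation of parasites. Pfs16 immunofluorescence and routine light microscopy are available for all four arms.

**Primary outcome.** We will base conversion on visibly developed gametocytes. Following DHA exposure, more rings may become Pfs16-positive although no more develop sexually, so staining could wrongly suggest that either formulation promotes conversion. Carrier controls would not expose that error.

N-acetylglucosamine will be added after washout on day 0. We will measure each arm's parasitaemia on day 1, before rupture, and count only unambiguous D-shaped or elongated gametocytes per red cell on day 4. Percentage conversion will equal 100 × day-4 gametocytaemia / day-1 parasitaemia. Both components will also be tabulated.

**Decision rule.** Each formulation will be expressed as a ratio to its control, separately for morphology and for Pfs16 in the same cultures. An increase confined to Pfs16 will be described as marker positivity without demonstrated conversion.

**Checks.** Unblocked parallel cultures must show that most parasites survive, and later smears of all arms will test for delay. The staining discrepancy has little replication and may differ between formulations, so we will present the paired ratios for each.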